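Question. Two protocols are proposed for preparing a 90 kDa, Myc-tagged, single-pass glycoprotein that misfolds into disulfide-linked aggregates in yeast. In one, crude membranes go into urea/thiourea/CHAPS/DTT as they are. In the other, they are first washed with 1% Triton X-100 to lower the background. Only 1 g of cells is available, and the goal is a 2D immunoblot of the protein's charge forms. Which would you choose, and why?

Model answer. The protocols differ in whether lipid is removed before the aggregate is taken apart or at the same time. When it goes first, embedded aggregates can combine into bodies that are harder to disperse. The probable reason is that hydrophobic segments, deprived of their bilayer, associate with those of their neighbours.

This glycoprotein supplies one such segment per chain, and the second protocol uncovers them while the disulfides are still intact. The background would fall, but most of the target could be discarded on clarification, leaving a faint blot and a false impression of an intractable protein.

Choose the first protocol. Aggregates in untreated yeast membranes can dissolve almost completely in reducing focusing buffer, whereas those enlarged by Triton need SDS or guanidine with reductant. Lyse without detergent, preclear at 800 × g for 5 minutes, and collect membranes at 16,000 × g for 45 minutes. Drain them and add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS, though a detergent, is acceptable in this complete mixture. Mix for an hour at room temperature, clarify, and add ampholytes to 0.5%.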